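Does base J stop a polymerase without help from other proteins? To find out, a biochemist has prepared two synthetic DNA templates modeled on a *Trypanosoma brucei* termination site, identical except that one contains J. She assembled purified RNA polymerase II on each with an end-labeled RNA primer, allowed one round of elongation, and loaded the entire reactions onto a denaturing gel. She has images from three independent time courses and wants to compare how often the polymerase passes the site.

Most people would first divide the signal beyond the site by the signal from everything that reached it. Following the RNA from synthesis to detection shows that this is correct here.

Such ratios need more care when termination is inferred from antisense in cellular RNA libraries. There, rRNA depletion retains a large background and misses the local peaks caused by J loss, while poly(A) selection misses the broad increase caused by H4v loss. Both preparations are then needed. These reactions, however, contain purified components and went onto the gel whole. No RNA fraction was selected, and no cellular antisense contributes to the bands.

Each visible transcript carries one label, so intensity is proportional to the number of molecules, whatever their length. If N polymerases reach the site and each passes with probability p, the longer products give a signal L = cNp, where c is the signal per molecule. Products ending at the site give S = cN(1 − p). Both c and N cancel in p = L/(L + S).

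1. Choose an exposure with no saturated bands, and subtract the local gel background.
2. Use size markers to locate products ending at the site, and measure them to obtain S.
3. Sum all longer products to obtain L. Exclude unextended primer and products that never reached the site.
4. Calculate L/(L + S) for every lane, and plot it against time for each template.
5. Compare the templates at matched times, reporting the mean and spread across the independent reactions.

A band that disappears with time indicates a pause. A persistent band could reflect either arrest or release, so calling it termination requires showing that the RNA has left the complex. For the question of how often polymerase passes the site, the existing gels are sufficient.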